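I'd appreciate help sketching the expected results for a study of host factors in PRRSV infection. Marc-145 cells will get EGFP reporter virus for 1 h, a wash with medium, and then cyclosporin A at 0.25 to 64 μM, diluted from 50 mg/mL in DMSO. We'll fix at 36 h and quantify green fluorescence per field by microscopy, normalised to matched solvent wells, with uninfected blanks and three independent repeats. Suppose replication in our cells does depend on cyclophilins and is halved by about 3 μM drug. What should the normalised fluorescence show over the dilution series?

I'll start with what fluorescence per field relies on. It suits an adherent monolayer in which every field holds a similar number of functioning cells, so that less green means less virus. Marc-145 cells form robust monolayers, and 36 h allows PRRSV to replicate and spread. Adding drug after the inoculum leaves initial attachment alike across wells.

Does that monolayer survive cyclosporin A? Dead or damaged cells would also give less green, and solvent controls wouldn't correct for that. To distort the midpoint, though, the drug would have to cause substantial damage at around 2 to 8 μM, which hardy cell lines generally tolerate over this period. Toxicity is more plausible at 32 and 64 μM, where the supposed antiviral effect has already removed most of the signal. It could lower the tail, but is unlikely to create the main decline. I'd use a nuclear counterstain and drug-treated uninfected wells to interpret those top doses.

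I also need the drug to stay dissolved. The stock is about 42 mM, so 64 μM brings only about 0.15% DMSO, which is well tolerated and matched in the controls. This hydrophobic drug may partly precipitate at the highest doses, but that should matter little near 3 μM.

So I expect a falling sigmoid against log concentration, crossing 50% of the solvent control near 3 μM after blank subtraction. As rough estimates, I'd sketch 90 to 100% at 0.25 and 0.5 μM, 75 to 90% at 1 μM, 60 to 70% at 2 μM, 35 to 45% at 4 μM, 10 to 30% at 8 μM and about 15% or less at 16 μM, approaching the uninfected blank at 32 and 64 μM. Inhibition compounded over several infection rounds may favour the steeper version. The images should show fewer, smaller green foci in a monolayer that stays largely intact through the informative range.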